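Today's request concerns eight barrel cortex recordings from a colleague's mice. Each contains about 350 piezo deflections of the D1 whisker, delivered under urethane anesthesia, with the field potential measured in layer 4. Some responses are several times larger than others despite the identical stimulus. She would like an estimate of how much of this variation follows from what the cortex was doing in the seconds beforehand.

Urethane settles my choice of band. In awake mice, state differences extend to about 20 Hz, so a 1–5 Hz numerator understates predictability and I would search upper edges out to 40 Hz. These animals were anesthetized, which is the slow-wave condition the convention was built for. I will use the ordinary ratio of 1–5 Hz to 1–50 Hz power over two prestimulus seconds, together with onset level. I will fit on 70% of trials and report variance explained on the rest, stating the band.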